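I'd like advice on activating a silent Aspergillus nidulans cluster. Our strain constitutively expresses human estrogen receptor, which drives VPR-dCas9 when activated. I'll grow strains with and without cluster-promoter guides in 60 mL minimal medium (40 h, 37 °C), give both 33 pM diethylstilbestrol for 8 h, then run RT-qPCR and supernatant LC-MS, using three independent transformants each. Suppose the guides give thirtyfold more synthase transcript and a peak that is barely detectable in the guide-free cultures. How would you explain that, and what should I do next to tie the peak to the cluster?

My first thought is whether diethylstilbestrol or its activated receptor could stress the fungus into making secondary metabolites. But both strains carry the receptor, receive the same dose and induce VPR-dCas9, so any such effect is already in the guide-free baseline. To explain the result, it would have to act about thirty times more strongly in the guide strains, and I see no reason for that, especially at just 33 pM. At most, it might contribute to the trace peak in the controls. Agreement across three independent transformants also makes an integration accident unlikely.

I'd next ask whether the peak really comes from this synthase. The guides could activate a neighbouring gene or an off-target promoter, or an induced regulator could switch on a second cluster. That would need to account for nearly all of the new compound while the intended synthase rose alongside it. I think that is less likely than the direct explanation, but transcript and peak rising together cannot exclude it.

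So I'd read this as guide-directed activation of the cluster, with the peak probably being its product or a derivative. To establish the link, I'd delete the synthase, or mutate its catalytic residue, in the guide-bearing strain and repeat the induction. The peak should disappear while any other targeted genes still respond, and it should return when the synthase is restored under its guide-responsive promoter. I'd also measure the other cluster transcripts, since silent tailoring genes could leave me with an intermediate or shunt product, and check the mycelium for retained compounds. Finally, I'd obtain accurate mass and MS/MS data, then purify enough for NMR to see whether the structure fits the cluster's enzymes.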